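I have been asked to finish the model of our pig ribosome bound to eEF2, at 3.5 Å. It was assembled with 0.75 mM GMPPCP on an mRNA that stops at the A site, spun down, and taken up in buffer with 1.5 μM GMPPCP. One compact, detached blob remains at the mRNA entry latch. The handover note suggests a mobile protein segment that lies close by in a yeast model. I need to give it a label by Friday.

Copying the yeast label could turn leftover GMPPCP into a protein contact. Our short message leaves the latch empty, and nucleotide supplied at 0.75 mM might stay there despite pelleting and a nominal 500-fold dilution. I will size the blob against a nucleotide in the map. If they match, I will fit GMPPCP first, looking for a stacked base and phosphates near basic residues. A convincing fit gets reported as a probable preparation artifact, and a doubtful one stays unmodeled. Precedent is thin, so I will request a sample without GMPPCP.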